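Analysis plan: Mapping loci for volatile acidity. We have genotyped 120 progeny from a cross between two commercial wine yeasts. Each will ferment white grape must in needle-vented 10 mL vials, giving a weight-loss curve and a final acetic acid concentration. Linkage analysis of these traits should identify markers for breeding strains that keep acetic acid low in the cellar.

Mapping power depends on repeatable phenotypes, so progeny will ferment undisturbed in 5 mL. Shaking inflates replicate variance, hiding loci, and may select markers for oxygen response instead. It typically depresses acetic acid at 5 mL but lifts it, with acetaldehyde, far above cellar values at 3 mL, even when mean CO2 profiles track bigger shaken fermenters.

Reports conflict, so four progeny will first be fermented six times under each condition to confirm that static vials minimise SD/mean. Before mapping strain means, we will also check for roughly 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde.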